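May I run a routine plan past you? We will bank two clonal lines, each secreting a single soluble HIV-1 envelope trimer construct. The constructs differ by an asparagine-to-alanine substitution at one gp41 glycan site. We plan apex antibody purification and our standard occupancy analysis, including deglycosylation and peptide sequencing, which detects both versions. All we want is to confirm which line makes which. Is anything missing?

One might fear confusing a vacant site with a deleted one, but sequencing the peptide distinguishes them.

You will also be discarding part of the target before analysis, which distorts a result if that part differs in the relevant respect. Cleared bacterial lysates can understate surface peptides, possibly because some are spun out with debris. In your system, a conformation-dependent antibody can enrich well-glycosylated trimers, pushing occupancy up by 20 percentage points or more even in distant gp41.

That may well happen in your run. However, your question concerns sequence, and the captured and uncaptured trimers from each clone share the same one. No preference among them can turn one construct into the other. Use the antibody column as planned, and assign each line from its peptide's fragment spectrum.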